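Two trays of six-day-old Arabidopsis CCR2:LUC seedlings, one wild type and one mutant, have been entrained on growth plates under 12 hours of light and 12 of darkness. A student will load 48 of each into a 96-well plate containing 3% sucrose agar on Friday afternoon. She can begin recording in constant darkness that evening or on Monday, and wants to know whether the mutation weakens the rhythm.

Start both genotypes at dusk on Friday, keeping their time in the wells short and equal.

Question 1. What could a weekend under light/dark cycles cost her?

Each cycle in the wells can add damping, failed fits and about an hour of phase delay. By Monday even the wild type could be weakly rhythmic, obscuring the mutation's effect.

Question 2. How should she score robustness if some traces cannot be fitted?

She should apply FFT nonlinear least squares to an identical window covering at least three cycles. If a genotype has F failures and its fitted relative amplitude errors sum to S, she reports 100F/48 percent failed and an inclusive mean of (S + F)/48. Higher is weaker. The usual mean, S/(48 − F), ignores the seedlings most likely to show a defect.

Question 3. What if a later treatment requires waiting?

She should compare solvent controls of equal recording age after zero to three cycles, then adopt the briefest usable wait and load spare seedlings. The evidence comes from one laboratory, so her losses may differ.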